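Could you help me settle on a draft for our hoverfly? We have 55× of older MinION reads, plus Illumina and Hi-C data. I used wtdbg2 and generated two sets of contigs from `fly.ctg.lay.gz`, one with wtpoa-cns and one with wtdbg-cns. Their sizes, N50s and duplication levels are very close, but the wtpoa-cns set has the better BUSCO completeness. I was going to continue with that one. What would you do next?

Contigs from wtdbg2 arise in two stages: read overlaps determine a layout, and a consensus program then calls its bases. Switching between ordinary and homopolymer-compressed seeds alters the first stage, which can yield complementary genes and joins worth merging. Your sets share one layout file, so they have the same joins and differ only in consensus. Continue with the wtpoa-cns set as you intended. Polish it with Racon and then Pilon, purge haplotigs using your coverage histogram, check it against Illumina k-mers, and scaffold with Hi-C.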